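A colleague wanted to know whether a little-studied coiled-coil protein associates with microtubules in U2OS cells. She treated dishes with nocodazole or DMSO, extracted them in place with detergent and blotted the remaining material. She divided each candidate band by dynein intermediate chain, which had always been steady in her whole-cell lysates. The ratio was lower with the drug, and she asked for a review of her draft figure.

Taken at face value, this figure could report a loss of candidate that never happened, because the denominator may have grown. Nocodazole strips tubulin from these residues but raises dynein, dynactin, BICD2 and LIS1, apparently by moving them to the nuclear envelope, which withstands extraction. Total dynein can stay steady throughout. Every band, including the candidate's, reflects gains on other retained structures minus losses from microtubules.

The experiment should be repeated as follows.

1. Titrate nocodazole by tubulin staining, beginning at 6 µM for one hour and accepting a few surviving stable microtubules. Include vehicle and 6 µM taxol for 30 minutes.
2. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve what remains in 8 M urea.
3. Drop the dynein normalisation, which is the most important change. Load equal cell equivalents, check them with a total-protein stain, and plot dynein as a separate measurement across replicates.
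4. Verify that nocodazole reduces tubulin and either MAP4 or EML4.
5. Reassess the candidate. A fall now suggests microtubule association. Taxol may enrich it modestly, but need not, since it displaces binders such as MAP4 and EB3. A rise with nocodazole suggests relocation, particularly if known partners follow.
6. Image the candidate and dynein in treated and control cells, both unextracted and extracted. Look for fibres that vanish with the drug and for a nuclear rim that brightens.

A flat or stronger band would leave binding open, as weak binders wash out and relocation can conceal a loss. The fractionation evidence for the dynein increase comes from a single human line, and movement of some partners is inferred, so she should measure the effect in her own cultures.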